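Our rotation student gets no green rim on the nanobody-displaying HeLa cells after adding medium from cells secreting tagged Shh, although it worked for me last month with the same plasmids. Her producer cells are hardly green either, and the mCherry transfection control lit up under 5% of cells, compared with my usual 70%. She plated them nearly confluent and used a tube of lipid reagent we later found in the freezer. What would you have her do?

Have her repeat the producer transfection with fresh lipid reagent and less crowded cells. With under 5% transfected, there was probably too little Shh in the medium to make a rim, so there is no reason yet to doubt the nanobody.

1. Replace the frozen tube. Most lipid reagents belong at 4 °C, and freezing can ruin them, making this the likeliest cause.

2. Plate healthy, low-passage cells the day before, aiming for 60 to 80% confluence at transfection, since crowded cells take up DNA poorly.

3. Run a small mCherry test with old and fresh reagent at both densities, using your DNA aliquot. Follow your usual recipe, or start with 0.5 µg DNA and 1 to 1.5 µl lipid per well of a 24-well plate, mixed in serum-free medium. The next day's result will separate the two causes.

4. Once she gets above about 50% with clearly green producers, collect medium at 48 hours, spin out debris and use it fresh.

If the HeLa cells were transiently transfected with that same tube, she needs to redo them too. Purified GFP or some of your old medium makes a quick positive control for the rim.

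Should fresh reagent also fail, transfect side by side with her to compare technique, then thaw new cells and test the current ones for mycoplasma.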